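In some broadly neutralizing HIV-1 plasmas that depend on the V3-glycan/N332 supersite, adsorption on monomeric gp120 only slightly reduces neutralization compared with control plasma. This happens even when ELISA confirms that the gp120-binding antibodies are gone. Yet the same plasmas lose titer against N332-supersite glycan knockouts, compared with wild-type pseudoviruses, in TZM-bl assays. If you read weak depletion as excluding the site and skip the knockouts, you will miss these plasmas and undercount N332 responses.

In at least one African cohort, about half of N332-dependent broad plasmas behave this way, while the rest are more readily depleted. Results differ between labs, and in some settings gp120 removes most of the broad activity from N332-dependent sera, so check the pattern in your own samples. With other material, such as vaccine sera, do not assume that adsorption can exclude the site.

The cause is unproven. One possibility is that these antibodies prefer the assembled Env trimer to the monomer. Another is that gp120 does remove the N332 antibodies, while a second specificity sustains much of the titer.

By default, test the site directly. A workable recipe, not known to be better than others, is to compare single and double N332-supersite glycan knockouts with their matched wild-type viruses. Look for an ID50 drop of more than 2-fold in more than three virus backgrounds, preferably across subtypes. This shows that neutralization depends on those glycans, although it does not confirm the epitope as an isolated antibody would. Test the apex, the gp120-gp41 interface and the membrane-proximal external region in parallel, and expect some plasmas to remain unmapped.

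To check whether adsorption misses N332 activity, take a weakly depleted plasma and a virus in which the knockout lowers its titer more than 2-fold. Titrate gp120-adsorbed and control-bead plasma side by side against the wild type and the knockout. If the remaining activity still drops more than 2-fold on the knockout, adsorption missed N332-dependent activity. If adsorption lowers the wild-type titer and abolishes the knockout effect, gp120 removed the N332-dependent activity against that virus, so map any remainder to other sites.

Whichever result you get, keep running the knockouts on new plasmas, and do not rule out N332 on weak depletion alone.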